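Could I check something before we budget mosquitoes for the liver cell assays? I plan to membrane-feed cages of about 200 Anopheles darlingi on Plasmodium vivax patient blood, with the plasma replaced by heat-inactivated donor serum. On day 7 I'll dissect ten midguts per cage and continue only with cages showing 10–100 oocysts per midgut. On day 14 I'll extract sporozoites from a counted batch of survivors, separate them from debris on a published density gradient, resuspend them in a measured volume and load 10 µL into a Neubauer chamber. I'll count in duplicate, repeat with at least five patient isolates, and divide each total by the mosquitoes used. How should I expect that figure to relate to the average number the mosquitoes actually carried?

Your chamber counts only the sporozoites that survive every step from mosquito to final tube, so the main question is how many are lost along the way. Extraction leaves some trapped in gland tissue, and any still in oocysts or haemolymph on day 14 are missed if you take only glands or thoraces. The gradient then loses those that travel with debris or lie outside the collected band, and pelleting and transfers lose more.

For the count to approximate the true load, combined recovery would need to be around 80–90%. That is unlikely, particularly with small batches, where losses to tube walls and barely visible pellets matter most. As a rough illustration, releasing 70%, collecting 60% of those from the gradient and keeping 80% through the wash leaves about a third. Duplicate counts and five isolates could agree well while all sharing this bias.

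Selection could push the other way, since you keep only well-infected cages. That matters for budgeting because discarded cages and dead mosquitoes never enter your denominator, but it does not offset the losses within the batch you process.

Expect your figure to understate the average load substantially, plausibly by twofold or more, although the factor has to be measured. Report it as purified sporozoites recovered per mosquito processed. For a few batches, count a measured aliquot of the crude extract before the gradient and compare totals to get the purification recovery. Individually dissected glands from the same cage will give a closer estimate of gland load. For the liver assays, the uncorrected purified yield is the right number to budget with, provided you use the same preparation and a similar batch size. Divide the sporozoites needed by that yield, then divide by day 14 survival, the fraction that feed and the fraction of cages that pass.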